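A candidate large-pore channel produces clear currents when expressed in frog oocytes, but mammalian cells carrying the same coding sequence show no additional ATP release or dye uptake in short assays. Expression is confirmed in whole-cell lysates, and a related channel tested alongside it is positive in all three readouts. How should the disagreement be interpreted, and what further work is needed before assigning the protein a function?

The results are compatible, and the likeliest explanation is that the protein reaches the surface in oocytes but stays inside mammalian cells. Lysate expression doesn't establish location, and the related channel only validates the assays. I'd work through these possibilities in order:

- Trafficking may differ. Check surface biotinylation and confocal localisation. If the protein is internal, try a cell type that normally expresses it, with the relevant stimulus or partner. For example, brief calcium removal releases ATP through CALHM1 but not CALHM6, which probably needs recruiting to the surface. For CALHM6, collect ATP during about three hours of macrophage stimulation in normal calcium-containing medium with an ectonucleotidase inhibitor. A time course will show whether your candidate also needs longer.
- The channel may be closed. Oocytes are voltage clamped, whereas cells in release assays may never depolarise enough. Patch the mammalian cells with matched voltages and divalent concentrations.
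- The pore may pass only small ions. Measure ATP release and uptake of both cationic and anionic dyes in oocytes under conditions that give current. Extend these assays to 30 to 60 minutes with a damage control.
- The current may be endogenous. Suppress Cx38 with antisense, exclude calcium-activated chloride currents and test pore mutants. A mutation that changes selectivity is especially persuasive.

For now, say that expression produces a conductance in oocytes. Calling it an ATP channel requires flux that is lost in a pore mutant with normal surface expression, or flux through purified, reconstituted protein. A physiological role needs knockout and rescue in native cells, where it could prove to work in an organelle.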